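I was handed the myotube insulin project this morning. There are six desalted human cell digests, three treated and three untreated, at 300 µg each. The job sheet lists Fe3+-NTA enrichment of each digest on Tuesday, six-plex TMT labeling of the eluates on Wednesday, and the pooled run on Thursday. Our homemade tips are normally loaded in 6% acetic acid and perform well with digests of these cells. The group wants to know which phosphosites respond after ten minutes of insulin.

Does anything here call for a different buffer? TMT and Fe3+-NTA can be a troublesome pair when the peptides already carry the tag as they meet the resin. Labeled phosphopeptides may then slip through in 6% acetic acid, and I would drop to 0.5% and measure recovery with labeled material.

But I enrich on Tuesday and label on Wednesday. The tips will see ordinary unlabeled digest, which is what our protocol was established for. A tag attached the next day cannot affect binding, so I will keep our buffer and our input.

1. I will prepare six charged tips from one batch and equilibrate them in 6% acetic acid.
2. I will dissolve each 300 µg digest in that buffer and load it on its own tip, alternating treated and untreated samples.
3. I will wash and elute according to our standard sheet, with matching volumes and times.
4. I will desalt and dry the eluates, since leftover ammonium salts or acid could interfere with labeling.
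5. On Wednesday I will redissolve them in amine-free buffer near pH 8.5 and give each its own TMT channel.
6. After confirming labeling, I will quench with hydroxylamine, combine the six and desalt the pool.
7. On Thursday I will acquire the data and compare the three insulin channels with the three controls at each confidently localized site.

My attention belongs on even handling. The samples stay separate until after labeling, so any difference between tips will end up in the ratios. I will look at agreement among replicates and at familiar insulin-responsive sites before interpreting anything new.

The schedule can stand as written, and I will pack the tips this afternoon.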